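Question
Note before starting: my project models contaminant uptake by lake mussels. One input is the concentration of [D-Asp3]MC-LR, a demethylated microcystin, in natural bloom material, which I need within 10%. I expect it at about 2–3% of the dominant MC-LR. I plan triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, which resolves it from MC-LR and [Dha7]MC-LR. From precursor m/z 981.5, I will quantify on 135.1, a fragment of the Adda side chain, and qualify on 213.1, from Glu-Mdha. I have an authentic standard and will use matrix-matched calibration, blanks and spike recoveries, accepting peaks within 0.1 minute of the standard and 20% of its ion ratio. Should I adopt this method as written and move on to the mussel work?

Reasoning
Accuracy within 10% requires the peak in bloom extract to be almost entirely [D-Asp3]MC-LR. Separation from two known compounds does not establish that. With the target at 2–3% of MC-LR, a hidden contributor at only about 0.25% of MC-LR would consume the whole error allowance.

Ion suppression and extraction loss are reasonably covered by matrix-matched calibration and spikes. MC-LR itself is resolved and 14 mass units heavier, so neither its isotopes nor its source fragments are a credible problem. [Dha7]MC-LR is also resolved, and its Glu-Dha fragment would appear at 199 rather than 213.

The difficulty is that neither transition reports on position 3. The 135 ion comes from Adda and the 213 ion from positions 6 and 7, so an isomer lacking a methylene elsewhere can give both. From general microcystin chemistry, candidates include glycine replacing alanine at position 1 and valine replacing leucine at position 2. [D-Asp3,Dhb7]MC-LR also shares these masses, because Dhb is isomeric with Mdha, although it is more typical of blooms dominated by Asp3 variants.

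Microcystin synthetases tolerate alternative amino acids, so trace isomers alongside abundant MC-LR are plausible. Some would separate on C18, but any that co-eluted could pass both the retention and ion-ratio criteria. Blanks would stay clean and spike recovery would look excellent, since subtracting the unspiked sample removes the interference too. The result would be a reproducible overestimate carried into the uptake model.

Co-elution is a risk rather than a demonstrated fault, and the peak may well be pure. However, the planned checks could look identical either way, and the tolerance is too narrow to assume purity.

The method should therefore not be adopted as written. Representative bloom extract and the standard should first be run with different selectivity, such as a phenyl phase with methanol, adding the Asp-Arg fragment near m/z 272 and its methylated counterpart near 286. If the peak stays single, its fragment ratios match the standard and concentrations agree well within 10%, the mussel work can proceed. Otherwise, quantification should move to the separation that resolves the interference.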